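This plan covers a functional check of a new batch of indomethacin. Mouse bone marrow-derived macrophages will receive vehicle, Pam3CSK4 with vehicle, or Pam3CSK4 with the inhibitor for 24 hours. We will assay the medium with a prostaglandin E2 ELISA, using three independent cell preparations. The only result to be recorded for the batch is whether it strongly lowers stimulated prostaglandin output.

ELISA will be sufficient for this purpose. Caution is needed when a conclusion rests on the absolute PGE2 concentration in activated macrophage medium, where a kit can read notably above tandem mass spectrometry. That finding is not uniform across labs, and anyone needing such a concentration should check both methods with divided samples and a known spike.

Our endpoint is the direction of a large change. Indomethacin inhibits cyclooxygenase, so PGE2 and its related lipids decline together. Even if the antibody detects several of them, or the calibration is off, a large fall will remain a fall. The same reasoning covers the large rise on stimulation.

We will proceed as follows.

1. We will plate equal cell numbers in equal volumes, include all three conditions for each preparation, and match the solvent concentration across wells.

2. We will add inhibitor or vehicle before Pam3CSK4. At 24 hours, we will collect and snap-freeze the supernatants and check viability, so that cell loss is not mistaken for inhibition.

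3. We will run samples in duplicate with blanks, a medium-only control and the kit standards, keeping each preparation's conditions on one plate.

4. We will fit the standard curve as the manufacturer directs, repeat samples above its range at greater dilution, and correct for dilution. Samples below its range will be recorded as below the quantification limit.

5. We will average duplicate wells and treat each cell preparation as one replicate. We will first confirm a strong rise with stimulation, then compare inhibited and uninhibited stimulated cultures within each preparation.

6. We will label the readout immunoreactive prostaglandin and draw no conclusion about antibody specificity from the loss of signal.

We will accept the batch on the ELISA result if it strongly lowers the stimulated signal in all three preparations while the cells remain viable.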